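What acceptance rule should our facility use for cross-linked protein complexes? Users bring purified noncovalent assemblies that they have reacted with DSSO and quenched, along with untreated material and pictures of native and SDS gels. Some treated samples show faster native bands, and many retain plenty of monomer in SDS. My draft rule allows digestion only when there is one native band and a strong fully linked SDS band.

Both requirements would turn away usable samples. Faster native bands can form during the run, when a modified complex comes apart despite having been assembled in buffer. A weak fully linked band can mean that an interface is small or has no lysines to connect, even though the chemistry worked elsewhere.

Make new native bands a trigger for size-exclusion chromatography. Have users run both samples on the same column, at comparable concentrations in physiological buffer. The resin must separate the assembly from species of half and double its mass.

Accept a treated peak that elutes like the untreated one, whatever its gel pattern. Where larger or smaller species also appear, accept only cleanly separated fractions of the full assembly. Refuse a batch only when those fractions contain too little protein. If the control itself falls apart on the column, request another solution measurement at the working concentration.

Evidence for this gel artifact is narrow, so some apparent dissociation may prove real. Also tell users that matching elution supports the assembly state without guaranteeing an unchanged conformation.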